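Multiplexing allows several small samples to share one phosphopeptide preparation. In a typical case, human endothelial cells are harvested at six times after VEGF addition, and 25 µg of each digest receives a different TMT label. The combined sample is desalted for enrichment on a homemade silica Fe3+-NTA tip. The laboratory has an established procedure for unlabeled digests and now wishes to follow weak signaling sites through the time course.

The loading buffer must be chosen for the labeled peptides. TMT leaves phosphate groups intact, yet tagged phosphopeptides are retained less readily on Fe3+-NTA and TiO2. Even 6% acetic acid can be too harsh for binding to the iron resin.

Equilibrate the tip and apply the sample in 0.5% acetic acid, at about pH 3 and without acetonitrile. Wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by loading buffer. Elute with 200 mM ammonium dihydrogen phosphate and desalt.

Recovery should first be established on a labeled pilot, since a highly pure eluate may contain only part of the available phosphopeptides. Collect the flow-through and washes, dry and desalt them, and enrich them again in the mild buffer. If a peptide has area E in the first eluate and F in the second, its recovery is approximately E/(E+F). Material missed both times makes this an overestimate.

The 0.5% concentration is not a proven optimum. Other resins and TMTpro need their own pilots, and the recipe should not be applied to TiO2.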